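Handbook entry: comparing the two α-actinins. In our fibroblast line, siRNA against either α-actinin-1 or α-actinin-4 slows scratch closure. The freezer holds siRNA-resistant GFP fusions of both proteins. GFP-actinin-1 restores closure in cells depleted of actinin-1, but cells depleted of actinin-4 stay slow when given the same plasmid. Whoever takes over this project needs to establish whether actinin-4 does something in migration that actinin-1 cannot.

Repeat the failed rescue with untagged actinin-1 before concluding that the proteins differ. A tag can reduce activity or obstruct binding, leaving enough function for a protein's own job but too little for its relative's. Even complete self-rescue in the same assay does not exclude this.

1. **Clone untagged, siRNA-resistant versions of both proteins.** This step matters most, because it can reverse the answer. Produce GFP separately from the same vector so that you can still find expressing cells.
2. **Give each knockdown empty vector, untagged actinin-1 or untagged actinin-4.** Run the fusions alongside, so that day-to-day variation cannot pass for a difference between constructs.
3. **Immunoblot with antibodies against the actinins.** A fusion that is less abundant than the untagged protein may fail through dose alone.
4. **Compare every rescue with both the unrescued knockdown and control cells.** The first comparison shows whether closure improved, and the second shows whether it returned to normal.
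5. **Base the conclusion on the untagged proteins.** If actinin-1 now rescues loss of actinin-4, it can substitute at that expression level. If it fails despite adequate expression and self-rescue, while actinin-4 succeeds, you have evidence for a function specific to actinin-4.
6. **Score each direction and readout separately.** Replacement may work only one way, and restored migration does not imply restored adhesion.

A fusion that does rescue has shown that it can substitute, so only failures need this follow-up. Tagged and untagged proteins often agree, and there is too little evidence to say how often they differ. Step 2 settles that for our constructs.

Until then, record the result as follows: "GFP-actinin-1 rescued depletion of actinin-1 but not actinin-4. The tag may limit substitution, and the native protein remains to be tested."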